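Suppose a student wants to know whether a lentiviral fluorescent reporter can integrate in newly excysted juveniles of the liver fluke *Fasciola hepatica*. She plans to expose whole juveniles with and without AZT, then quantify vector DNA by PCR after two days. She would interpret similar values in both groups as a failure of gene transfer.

**1. Why should she check that interpretation?**

In intact *Schistosoma mansoni* schistosomula, AZT, nevirapine and an integrase inhibitor produce no detectable fall in provirus signal, yet drug-free larvae contain sequenced integrations. Liver flukes may or may not behave similarly, so equal values alone would not establish failure.

**2. How can she find out whether AZT is a useful control here?**

She should apply the same drug and vector stocks to mammalian cells and use the same PCR. A protein readout would not be comparable. If only the mammalian signal decreases, she should drop the drug control in flukes.

**3. What should decide whether the reporter integrated?**

She should compare DNase-treated vector with an equal dose heated for two hours at 65°C, which should give nearly background cDNA. Because heating can also stop particles from delivering DNA, she needs sequenced vector–genome junctions too. She should claim integration when the signal is heat-sensitive and some junctions show the integrase signature, the long terminal repeat's final CA joined directly to fluke DNA, and count those separately.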